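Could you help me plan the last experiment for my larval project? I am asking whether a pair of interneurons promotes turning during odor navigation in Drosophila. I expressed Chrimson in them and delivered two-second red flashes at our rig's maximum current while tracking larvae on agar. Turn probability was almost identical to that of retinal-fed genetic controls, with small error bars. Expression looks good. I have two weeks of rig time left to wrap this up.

Turn the light down and repeat the assay at 1, 5, 20 and 100 percent of maximum intensity, with retinal-fed genetic controls at each. Driving a neuron harder does not reliably produce more behavior. An effect of gentle activation can fade or change direction under strong activation, so your small error bars settle only what happens at the top setting.

Use the first week for that series. Keep the two-second flashes, hold any pulsing constant, and measure irradiance at the agar surface. Track crawling too, since larvae that seize up cannot give meaningful turn scores. At every intensity, estimate experimental minus control turn probability with a confidence interval, correcting for the four comparisons. Test the genotype-by-dose interaction before claiming that intensities differ.

Use the second week to repeat any effective setting in new larvae, going lower still if only 1 percent works. If possible, record the cells' activity at effective and ineffective settings.

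The evidence for this behavior comes from very few cell types, so yours may show nothing anywhere. Present the whole series either way.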